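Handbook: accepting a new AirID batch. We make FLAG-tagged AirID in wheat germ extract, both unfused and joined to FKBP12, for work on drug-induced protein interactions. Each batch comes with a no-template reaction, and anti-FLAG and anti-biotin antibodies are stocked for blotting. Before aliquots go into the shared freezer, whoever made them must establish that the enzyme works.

1. Locate the enzyme with anti-FLAG to confirm expression. Unfused AirID runs near 35 kDa plus tags.
2. Never reject a batch for lacking biotin at that position. Unlike BioID and TurboID, unfused AirID shows no detectable self-labelling when active, although its fusions can become labelled. The evidence is limited, so trace labelling remains possible.
3. Incubate the enzyme with biotin, ATP and an AviTag protein of a different size, then blot for biotin. A substrate band stronger than in a no-enzyme control establishes catalysis. It proves nothing further, because wild-type BirA also passes.
4. Test proximity labelling by mixing AirID–FKBP12 with GST–FRB and rapamycin for one hour at 26 °C, allowing binding. Add 500 nM biotin and incubate for three hours.
5. Run controls with unfused AirID, with GST alone and without rapamycin to show that labelling depends on binding. The no-template reaction identifies endogenous biotinylated bands.
6. Accept the batch when substrate and partner are labelled and controls stay near background. If neither is labelled despite good expression, check the enzyme, biotin and ATP.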